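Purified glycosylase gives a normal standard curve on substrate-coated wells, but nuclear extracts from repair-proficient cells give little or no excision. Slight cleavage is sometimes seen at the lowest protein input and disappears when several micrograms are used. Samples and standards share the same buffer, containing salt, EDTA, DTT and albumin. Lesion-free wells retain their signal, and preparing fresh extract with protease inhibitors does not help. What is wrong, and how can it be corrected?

Most likely, DNA-binding proteins in the extract are coating the small amount of immobilised substrate and blocking the glycosylase. That explains why more protein gives less cleavage while purified enzyme works. It can set in above roughly 0.5 µg of extract per well, and you can't rely on moderate salt or albumin to prevent it.

Add undamaged competitor DNA to soak them up, starting with 1 µg/ml herring sperm DNA. To optimise, try 0, 0.1, 0.3, 1 and 3 µg of this, poly(dI-dC) or sonicated salmon sperm DNA per well against 0.5, 2 and 5 µg of extract, premixed for 10 minutes on ice. Choose the lowest dose that makes activity, read from the standard curve, maximal and proportional to protein, since excess can inhibit, and include it in the standards.

To confirm, incubate wells with extract, then add excess purified enzyme. Cleavage should fall short of that in extract-free wells and recover when competitor is included. If it stays suppressed, try an unlabelled, lesion-free version of your duplex as competitor, or separate off the inhibitor on heparin.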